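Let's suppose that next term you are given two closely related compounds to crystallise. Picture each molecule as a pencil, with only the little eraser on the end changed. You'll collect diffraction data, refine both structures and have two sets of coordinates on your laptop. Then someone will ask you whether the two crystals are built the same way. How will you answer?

Most of you would open Mercury, see fifteen out of fifteen and say yes. But where are those fifteen pencils? They can all be in one double layer. Shift the next layer and your score stays perfect. Would XPac settle it? It can match every other pencil and report 3-D similarity, because that half of the crystal repeats in three dimensions too.

So run both, and use your eyes. In XPac, choose corresponding core atoms, keep the defaults and see whether anything gets left out. In Mercury, allow molecular differences and ask for twenty molecules, at twenty percent on distances and twenty degrees on angles. If you're still inside a double layer, ask for thirty.

That's a usable recipe for chalcones. I can't promise that twenty or thirty will do for every compound, which is why you look. If only a layer or subset agrees, say just that. If XPac's 3-D match has every molecule, and your complete overlay lines up beyond the double layer, tell them the crystals are isostructural.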